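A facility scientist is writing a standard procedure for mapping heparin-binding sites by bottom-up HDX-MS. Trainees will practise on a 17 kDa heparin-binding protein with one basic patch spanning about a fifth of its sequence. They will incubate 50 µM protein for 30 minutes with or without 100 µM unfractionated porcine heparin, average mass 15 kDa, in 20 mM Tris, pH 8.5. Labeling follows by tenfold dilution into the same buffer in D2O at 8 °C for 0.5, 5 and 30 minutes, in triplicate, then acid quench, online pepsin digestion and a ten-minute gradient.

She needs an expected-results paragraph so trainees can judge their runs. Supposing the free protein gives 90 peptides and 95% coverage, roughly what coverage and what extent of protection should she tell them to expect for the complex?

My first thought is to promise about 95% coverage again, with protection over the basic fifth of the sequence. Would the complex survive labeling? Dilution leaves 5 µM protein and 10 µM heparin, with several potential sites per chain and no added salt, so occupancy is probably good. Exchange is fast at pH 8.5, partly offset by the cold, so weak protection in loops could be missed, but that would not cost peptides.

Equal coverage, though, assumes that acid releases the ligand and leaves pepsin the same substrate in both samples. That works for many protein partners and small molecules. Heparin's sulfates stay charged at a typical quench pH of 2.5, while the protein's carboxylates are neutralized and it becomes more positive along its whole length. Taking a typical 60 sulfates per chain, there are about 120 per protein, against an assumed 20 to 25 positive charges. Quenching could therefore sustain or even promote association, and nothing in the stated procedure screens it or removes heparin. The risks are poor digestion, aggregation and loss of basic peptides, including those that report on the site. A ten-minute gradient is adequate for this protein but cannot recover them.

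Equating protection with the patch also assumes a small ligand making one contact. These chains are roughly 25 disaccharides long, and with so little salt they could touch other surfaces or bring proteins together. Binding may also stabilize the whole fold. Conversely, contacts through lysine and arginine side chains may barely protect backbone amides. A fifth is therefore no sound pass mark.

I am fairly confident that coverage will fall, but these facts cannot tell me by how much, and an invented percentage could fail trainees who did everything right. Labs report mixed results on both coverage loss and widespread protection with full-length heparin. I would have her run the complex once herself to set the numerical benchmark, and write: "Expect about 90 peptides and 95% coverage for free protein. The complex is likely to give fewer peptides and lower coverage, possibly much lower around the basic patch. Protection may extend well beyond the patch, and neither outcome alone indicates a failed run."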